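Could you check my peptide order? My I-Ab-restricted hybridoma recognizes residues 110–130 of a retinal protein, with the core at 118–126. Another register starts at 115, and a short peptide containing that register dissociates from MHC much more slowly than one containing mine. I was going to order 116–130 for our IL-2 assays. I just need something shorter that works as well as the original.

Order 114–130 as your default, with the core and flank native. Starting at 116 retains the conserved backbone contacts at P-2 and P-1, but native residues farther out can add severalfold to potency. Glycines recover only part of that.

This leaves the other register's P1 at 115 in place. Slow dissociation alone does not establish competition, and your register may have looked unstable because its flank was trimmed. Removing 115 could cost more than it gains.

To check, compare the parent with peptides starting at 114, 115 and 116, plus 114–130 with glycines at 114 and 115 to separate length from side-chain effects. Keep the C-terminus and terminal chemistry identical. Titrate them together and fit response = baseline + (maximum − baseline) × dose / (EC50 + dose).

Accept a shorter version only if both EC50 and maximum hold across repeated experiments. Suspect competition if disrupting 115 improves activity. The four-residue default rests on one allele and mainly one epitope, so yours may tolerate less.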